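Linker replacement is meant to test whether an enzyme needs the sequence of its membrane stem. Yet a linker that is too short or too long can lower activity, possibly by spoiling folding, making a dispensable sequence appear essential.

Phenylalanine substitution is meant to test whether a tyrosine needs phosphorylating. In a bacterial kinase's tail, it probably separates subunits too, so an inhibitory modification can appear necessary. Neither tool removes only what it targets.

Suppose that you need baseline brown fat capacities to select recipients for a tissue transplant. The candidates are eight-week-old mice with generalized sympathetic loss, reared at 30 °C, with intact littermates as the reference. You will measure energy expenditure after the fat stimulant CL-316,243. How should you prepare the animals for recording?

This lesion also causes collateral losses that can pass for the intended one. Input to fat is the target, while circulatory control, like folding or subunit contact, goes with it. Under the customary pentobarbital, normal fat can seem severely deficient, probably because cardiopulmonary support fails. You could select recipients with nothing to replace. Here the fix lies in the assay.

1. Keep the mice awake, and acclimate them singly at 33 °C for 90 minutes.
2. Inject saline to record the handling response, and allow a uniform settling time.
3. Give CL-316,243 at 1 mg/kg subcutaneously and record for three hours.
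4. Check any deficit in spare littermates of each genotype by ex vivo brown fat respirometry.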